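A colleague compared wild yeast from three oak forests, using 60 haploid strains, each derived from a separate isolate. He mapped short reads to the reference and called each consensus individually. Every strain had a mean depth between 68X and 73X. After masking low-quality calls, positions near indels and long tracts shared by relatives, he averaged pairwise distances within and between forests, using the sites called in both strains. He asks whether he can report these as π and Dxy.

Yes, he can. Comparisons like this go wrong when some genomes are sequenced much less deeply than others. The shallow ones lose non-reference alleles, so a population with fewer reads can appear less diverse. In that case one finds the depth at which distance levels off and restricts the main analysis to genomes above it.

Here every strain lies between 68X and 73X. Depth is high and practically uniform, so it cannot plausibly create a difference among forests. There is no reason to set a cutoff, drop strains or apply a correction.

His calculation should go ahead as written. For each pair, he divides the number of differences by the number of sites called in both, counting invariant sites. The mean over pairs from one forest is π, and the mean over pairs drawn from two forests is Dxy. All 60 strains belong in the analysis. As with any reference mapping, the absolute values may run somewhat low, but he can read the comparison among forests in the ordinary way.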